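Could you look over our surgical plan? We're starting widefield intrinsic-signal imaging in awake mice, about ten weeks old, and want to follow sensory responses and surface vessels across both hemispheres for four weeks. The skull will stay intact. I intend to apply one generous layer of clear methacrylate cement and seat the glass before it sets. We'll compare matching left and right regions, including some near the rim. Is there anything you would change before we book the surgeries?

I would change the adhesive to Norland Optical Adhesive 61 (NOA61), which cures under ultraviolet light. A single layer of methacrylate or cyanoacrylate covered while wet leaves permanent blind patches, and a patch on either side spoils that pair of regions. NOA61 leaves fewer, and it shows more surface vessels both initially and two weeks later.

Build each window this way:

1. Clean and dry the skull, without chemical pretreatment.
2. Place a small amount of NOA61 centrally and remove any bubbles.
3. Lower a 10 mm coverslip, 0.13–0.16 mm thick, and fill in from its edges.
4. Search the whole window under magnification and remove the bubbles that remain. Take the most care here, as they form easily and curing makes them permanent.
5. Shield the eyes and cure at 310–330 nm for two to five minutes, until solid. Avoid going longer, since curing can generate heat.

Labs have had differing results, so test the benefit before your cohort starts. On fresh surplus cadavers, make about three full-size windows this way and three with your cement. Wait an hour, then have someone who doesn't know which is which score the obscured fraction under magnification. Trust only a gap larger than the variation within each set. If both sets are very patchy, revisit skull preparation and bubble removal.

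That comparison identifies the clearer method but cannot explain the difference. Having time to fix defects before curing may be what helps, or thin coats of your cement might do equally well. Living bone may also behave differently, so inspect your first mice weekly.

Your animals' age and four-week schedule fall within the known range for these windows, though you may see mild clouding after two weeks. Longer use and connectivity mapping with NOA61 alone are not established. For the sensory experiment you describe, book the surgeries with NOA61.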